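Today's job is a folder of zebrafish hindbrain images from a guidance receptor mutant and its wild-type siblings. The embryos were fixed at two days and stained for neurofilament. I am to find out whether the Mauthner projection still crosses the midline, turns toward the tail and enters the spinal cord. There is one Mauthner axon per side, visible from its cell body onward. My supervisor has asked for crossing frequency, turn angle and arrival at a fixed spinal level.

Could an embryo pass all three tests and still have many of these axons stuck at the turn? That happens in bulk-labeled tracts. Some fibers stop, their neighbors continue, and the ones that continue supply a normal angle and a normal arrival score. For such a tract I would divide the greatest width beyond the turn by the width at the turn to detect the thinning.

Here, though, each projection is one axon that I can follow from its cell body. If it stops, no neighbor can arrive on its behalf, and the failure goes straight into the arrival score. A width ratio would only describe the caliber of that fiber. The requested measurements are the right ones, and I will go ahead with them.

I will begin by having someone hide the genotypes. I will check that the embryos are matched for stage, and set a staining standard that does not depend on where the axon goes. From a few wild-type images I will define the midline, the spinal level that counts as arrival, and the segments on either side of the turn that I will use for the angle.

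Next I will trace each axon through the stack and record whether it crosses, which way it turns and whether it arrives. Where it turns, I will measure the angle. Where it ends early, I will note the position and make sure that it has not simply left the imaged volume. An axon that stops before turning has no angle, but it stays in the totals for crossing and arrival. Missing cell bodies will be listed separately.

Finally I will uncover the genotypes and compare mutants with siblings, treating the embryo as the unit because its two axons are not independent. If the groups agree, I will report no detectable defect in this projection, with confidence intervals.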